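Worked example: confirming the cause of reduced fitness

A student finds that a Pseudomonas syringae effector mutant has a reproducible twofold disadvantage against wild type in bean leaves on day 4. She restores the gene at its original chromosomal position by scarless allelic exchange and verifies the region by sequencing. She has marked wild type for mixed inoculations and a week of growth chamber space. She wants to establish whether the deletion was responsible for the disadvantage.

Test the repaired strain on day 4, when the defect is known to be measurable. Harvests well into the population plateau matter when a subtle mutant is complemented from a plasmid, because rescue can then trail the defect by a week or more, possibly through altered dosage or expression. Here the original locus has been rebuilt, with its normal copy number and regulation. If the deletion was the only relevant change, the strain should behave as wild type from the outset.

Compete the mutant and the repaired strain separately against wild type at 1:1, with at least three replicates in each of three experiments. Obtain each competitive index by dividing the test/wild-type ratio in the leaf by that in the inoculum. Analyze the logarithms and report confidence intervals.

If the repaired strain significantly outperforms the mutant and its index lies close to 1 with a narrow interval, attribute the defect to the deletion. If it remains as impaired as the mutant, look for a change elsewhere in the genome.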